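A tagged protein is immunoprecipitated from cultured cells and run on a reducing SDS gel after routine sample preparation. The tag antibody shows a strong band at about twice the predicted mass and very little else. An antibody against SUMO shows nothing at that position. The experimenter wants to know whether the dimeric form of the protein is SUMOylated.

Start from what produces a band. Roughly,

signal ∝ protein on the membrane × fraction modified × fraction of epitopes accessible.

We normally assume that SDS brings the last factor close to one. A dimer that survives SDS, however, presumably retains some structure, so accessibility may approach zero even on the membrane. Each epitope has its own accessibility, which means that a strong tag signal cannot validate the SUMO blank.

To learn about modification, we must therefore raise accessibility by separating the subunits. Immunoprecipitate with NEM to preserve SUMO and split the beads equally. Prepare one portion as before, and give the others prolonged incubation in reducing 2× SDS loading buffer. Unvalidated starting points are 5, 15, 30 and 60 minutes at 95°C.

The first factor must not collapse meanwhile, so choose the mildest treatment that removes nearly all dimer while increasing monomer. Probe that sample beside the reference for tag and SUMO. Look for an emerging shared band 15–20 kDa above the monomer per SUMO, and confirm it with SUMO protease. A blank counts only if dissociation worked and a SUMO-positive control was detected. Evidence for masking is limited, so let these paired lanes decide your case.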